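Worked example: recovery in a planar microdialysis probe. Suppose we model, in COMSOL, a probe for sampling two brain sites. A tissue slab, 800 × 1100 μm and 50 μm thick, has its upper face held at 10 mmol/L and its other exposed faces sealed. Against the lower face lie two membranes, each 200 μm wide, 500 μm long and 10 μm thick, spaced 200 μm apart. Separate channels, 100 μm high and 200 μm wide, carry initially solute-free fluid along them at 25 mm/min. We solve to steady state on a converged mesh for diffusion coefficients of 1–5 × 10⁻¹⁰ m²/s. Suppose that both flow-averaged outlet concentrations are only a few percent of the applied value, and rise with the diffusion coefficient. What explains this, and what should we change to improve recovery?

I'll follow the solute down from the upper face. That face is held at 10 mmol/L, so the supply never runs out. Nothing reacts or binds, and the other exposed faces are sealed, so at steady state everything entering must leave through the channels.

In the tissue, could one membrane take solute destined for the other? The source is only 50 μm away, and a sideways disturbance in this slab decays over roughly 2 × 50/π, or 32 μm. Across a 200 μm gap it falls to well below 1%. Competition would matter if the gap were comparable to the slab thickness, but here it is negligible.

Next the solute crosses 10 μm of membrane, which I assume has the same diffusion coefficient. It then enters fluid that passes the membrane in just 1.2 seconds, spreading only about 15–35 μm into the 100 μm channel. Could a concentrated layer by the wall be missed in the final number? Flow averaging counts it correctly, according to how much solute it actually carries out.

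That leaves supply against dilution. I have 60 μm of tissue and membrane, plus a fluid boundary layer equivalent to roughly 15–25 μm. Multiplying the diffusion coefficient by the 0.1 mm² membrane area and dividing by that path gives a clearance of roughly 8–35 nL/min. Each channel carries 500 nL/min, so I expect about 1.5–7% recovery, rising with the diffusion coefficient.

The result is therefore ordinary diffusion-limited sampling into a comparatively fast flow, with most of the resistance in the tissue. I would slow the perfusion first: 2.5 mm/min, or 50 nL/min, should give roughly 13–50% recovery, at the cost of tenfold longer collection for the same volume. Longer membranes would also help. Thinning them would gain little, and moving them apart essentially nothing.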